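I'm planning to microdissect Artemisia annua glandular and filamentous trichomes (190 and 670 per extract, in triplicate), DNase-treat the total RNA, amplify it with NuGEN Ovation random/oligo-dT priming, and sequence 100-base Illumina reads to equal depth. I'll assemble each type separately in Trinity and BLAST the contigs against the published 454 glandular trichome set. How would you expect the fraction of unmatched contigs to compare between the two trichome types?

My first thought is what the priming does besides copying mRNA. Random primers also copy ribosomal and organellar RNA, and DNase removes neither. Could that swamp the unmatched count? It would take thousands of distinct contigs, whereas rRNA comes from a few sequences and should collapse into comparatively few, even if it consumes many reads. Mature tRNAs are too short and modified to contribute much. I would filter these out, but I doubt they would decide the comparison.

Next I consider the handling. Microdissection can fragment RNA, and amplifying tiny inputs gives patchy coverage and captures unspliced sequence. The resulting short contigs can miss a shallower 454 reference even when their gene is represented. That could be substantial, but both types receive the same treatment, so it should mainly raise both fractions and narrow their relative difference. I would compare them within matched length ranges.

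I expect a sizeable unmatched fraction in both, and a somewhat higher one in the filamentous assembly, because the reference is glandular and will underrepresent filamentous-enriched transcripts. The gap should be modest, since the two types share much of their expression. I would not treat an unmatched contig alone as evidence of filamentous specificity.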